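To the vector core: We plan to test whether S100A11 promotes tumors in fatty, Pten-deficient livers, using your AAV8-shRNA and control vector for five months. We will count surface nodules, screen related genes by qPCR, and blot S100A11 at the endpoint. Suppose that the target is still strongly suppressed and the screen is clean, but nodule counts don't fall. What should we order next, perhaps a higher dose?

Reply: Fading knockdown is the usual suspect, but strong suppression at the endpoint would exclude it. That leaves an imbalance in your checks, since the target is measured as protein and its relatives only as RNA. A protein can become scarce while its transcript holds steady, and if its loss pushes the outcome the other way, a real benefit disappears from the total.

For you, the opposing influence could be loss of S100A10, which raises tumor numbers in fatty liver. Flat counts might then lead you to abandon S100A11 wrongly, and more vector would not separate the two effects.

Continued S100A11 knockdown can partly deplete S100A10 protein despite clean qPCR and short-term culture results. Whether this hides tumor protection is unproven, and other labs' results are mixed, so examine your tissue before ordering. Freeze liver from both groups, and run paralog-specific blots and RT-qPCR for both genes on the same samples. Record tumor volume as well as number, because tumors may be about half the size without being fewer.

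If S100A10 is low, order an S100A10-only shRNA, a second S100A11 hairpin, and a construct to return S100A10 to control levels during S100A11 knockdown. Match the depletion in the S100A10-only group, and score its steatosis too, since that direction is disputed. If masking is the explanation, restoring S100A10 should bring tumor counts below those of controls.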